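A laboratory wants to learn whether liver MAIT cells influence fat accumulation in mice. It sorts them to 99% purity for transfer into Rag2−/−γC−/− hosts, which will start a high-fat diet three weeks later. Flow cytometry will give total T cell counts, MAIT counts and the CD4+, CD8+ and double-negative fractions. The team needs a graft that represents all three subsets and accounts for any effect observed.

Let M and C be the injected MAIT and conventional cell numbers, and g and h their net fold changes. The final contaminant fraction is Ch/(Mg + Ch). If h is ten times g, 1% becomes about 9%, so sort purity cannot guarantee final purity.

Now add anti-CD4 and anti-CD8. Ignoring marker switching, each subset ends at input × surviving fraction × subsequent expansion. Target expression fixes neither multiplier, so a double-negative graft does not follow. For lung grafts, brief early treatment makes conventional cells undetectable while eventual MAIT frequency and subset proportions change little. The mechanism is unknown, and liver cells need their own validation.

Therefore, pilot 10^5 cells intravenously, followed by 0.1 mg of each antibody intraperitoneally on day 2 and day 5 or 6 only. From day 14, compare contaminants and subsets with untreated recipients and the input, excluding antibody masking. Count MAIT cells, because removing Ch raises their percentage even when Mg is constant. Include antibody-only hosts for the fat measurements.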